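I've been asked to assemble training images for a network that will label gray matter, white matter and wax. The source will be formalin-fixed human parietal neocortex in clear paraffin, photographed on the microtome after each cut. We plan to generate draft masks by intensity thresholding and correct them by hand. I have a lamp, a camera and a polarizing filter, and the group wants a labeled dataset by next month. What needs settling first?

My masks depend on the lighting. Exact Brewster alignment is tempting for isolating the face, but would give me weak contrast and heavy stripes. I'll start with lamp and camera opposite each other, 57° from the normal, filter passing s-polarized light, then lift just the lamp a few degrees.

That improves contrast and flips which of gray and white matter is brighter, so borrowed thresholds could swap my labels. Going further to lose the remaining stripes risks labeling buried tissue. I'll fix the lamp at the lowest clear position, then set thresholds from anatomy.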